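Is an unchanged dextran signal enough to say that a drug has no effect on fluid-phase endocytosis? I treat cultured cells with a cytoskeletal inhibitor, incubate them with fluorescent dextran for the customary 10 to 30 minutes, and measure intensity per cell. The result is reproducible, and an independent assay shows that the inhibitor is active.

No, you have only shown that the cells end up holding the same amount. Internalized fluid can leave again within minutes, and some drugs, including Latrunculin A, inhibit both its arrival and its departure. Even a twofold entry defect can then vanish during a long incubation.

Measure entry with a pulse of roughly 1 minute, raising the dextran concentration if necessary. Measure efflux in its own experiment by loading untreated cells, washing, and tracking the fraction remaining in drug or vehicle, with dense sampling over the first 5 minutes. Your longer incubation is fine if efflux proves unaffected.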